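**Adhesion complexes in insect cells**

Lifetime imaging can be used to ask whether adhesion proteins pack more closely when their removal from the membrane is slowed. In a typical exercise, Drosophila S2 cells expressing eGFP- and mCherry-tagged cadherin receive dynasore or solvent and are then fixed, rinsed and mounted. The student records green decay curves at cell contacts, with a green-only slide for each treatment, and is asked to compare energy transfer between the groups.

A quick calculation could report tight packing that is really drug fluorescence. Dynasore can survive processing, permeate the mountant and cut eGFP's apparent lifetime to about a third. Treated green-only slides cannot cancel this, because the drug's share of light varies with cell brightness.

Evidence across preparations is sparse, so first image identically processed cell-free, untransfected and green-only slides, with and without drug. Inspect both raw channels. If drug glow or lifetime shortening is appreciable, use dynamin knockdown instead. Cross-check acceptor anisotropy under polarised donor excitation, which true transfer lowers.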